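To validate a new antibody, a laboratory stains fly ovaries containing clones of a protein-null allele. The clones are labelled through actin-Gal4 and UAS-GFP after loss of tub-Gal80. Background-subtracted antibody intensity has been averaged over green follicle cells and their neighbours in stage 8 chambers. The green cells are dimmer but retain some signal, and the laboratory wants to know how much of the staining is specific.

Let non-mutant cells have intensity W and null cells B. From stage 6, Gal4 probably escapes full repression, so a fraction f of green cells may be non-mutant. Their combined mean is fW + (1 − f)B, making the measured drop (1 − f)(W − B). A good antibody can thus appear partly nonspecific.

Minimise f by measuring before stage 6 or genotyping without Gal4. The leak remains unquantified, so inspect FLP-free controls. Missing stain or marker cannot itself prove genotype, because injury can remove both. Dissect gently and check clone-free ovaries for false patches.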